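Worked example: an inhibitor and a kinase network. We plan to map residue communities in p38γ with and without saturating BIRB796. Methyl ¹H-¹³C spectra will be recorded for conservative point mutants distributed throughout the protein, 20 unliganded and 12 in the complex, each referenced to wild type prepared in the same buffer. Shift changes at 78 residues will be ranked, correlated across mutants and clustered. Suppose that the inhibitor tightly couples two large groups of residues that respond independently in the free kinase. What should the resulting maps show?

The two maps rest on different numbers of mutants, 20 for the free kinase and 12 for the complex. Each mutant supplies one observation to every residue-pair correlation, so the bound map will be noisier. Could that alone change its community structure?

For unrelated residues, a rank correlation scatters around zero with a standard deviation of roughly 0.23 for 20 mutants and 0.30 for 12. Tight coupling means correlations of perhaps 0.8 to 0.9, which stand well clear of either background. Some individual pairs will reach high values by chance, but two large groups, say 20 residues each, have 400 pairs between them. Although those pairs are not independent, noise is very unlikely to lift the whole block to that level. The smaller panel may blur weak links and misplace a few borderline residues, but it should neither hide nor imitate a change this large. Referencing each set to its own wild type also removes the fixed shift changes caused by binding.

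The unliganded map should therefore show two separate communities, appearing as two blocks on the diagonal of the correlation matrix with little correlation between them. With BIRB796 bound, mutations that perturb one group will also perturb the other, in a similar rank order. The region between the blocks will fill with strong correlations, and clustering should merge the two groups into one large community.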